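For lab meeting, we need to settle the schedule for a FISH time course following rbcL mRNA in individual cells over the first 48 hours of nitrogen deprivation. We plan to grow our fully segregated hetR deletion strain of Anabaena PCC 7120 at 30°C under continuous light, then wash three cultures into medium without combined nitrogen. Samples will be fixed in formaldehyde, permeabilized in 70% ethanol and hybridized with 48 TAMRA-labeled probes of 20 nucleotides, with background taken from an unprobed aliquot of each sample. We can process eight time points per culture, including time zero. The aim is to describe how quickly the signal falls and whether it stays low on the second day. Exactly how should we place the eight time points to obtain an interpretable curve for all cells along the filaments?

Bacterial messages usually turn over in minutes, while nitrogen reserves take hours to run down, so the natural schedule is dense early and sparse late. A few things could still make that curve misleading.

Heterocysts would ordinarily be the main concern, since they shut off rbcL and their envelopes could exclude probes, making dark cells ambiguous. Your fully segregated hetR deletion cannot form them, so you need no extra points around differentiation. It also cannot fix nitrogen aerobically, so you should not need to bracket a recovery driven by fixation. Continuous light removes light and dark transitions as a source of apparent decline.

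Pigment loss could mimic falling mRNA, because phycobiliproteins fluoresce in the TAMRA channel and are degraded during starvation. A single time-zero background would therefore mislead you, but your unprobed aliquot of each sample follows that change, including whatever pigment survives the ethanol. Those aliquots also show the cell-to-cell spread in background, which sets how low a signal you can resolve.

That leaves the uncertain speed of the fall. Starting at six hours could miss it entirely, whereas spending everything on the first morning would leave you unable to distinguish a plateau from a continuing decline. Roughly doubling the early intervals covers both fast and slow responses and leaves three points spanning day two.

I would fix all three cultures at 0, 1, 3, 6, 12, 24, 36 and 48 hours, taking zero immediately before washing and timing the rest from resuspension. An 8 a.m. start keeps every collection between 8 a.m. and 8 p.m. I expect a broadly shared decline along the filaments, mostly within 12 hours, with the signal staying low through day two. I am confident in the schedule, though only moderately sure of that timing.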